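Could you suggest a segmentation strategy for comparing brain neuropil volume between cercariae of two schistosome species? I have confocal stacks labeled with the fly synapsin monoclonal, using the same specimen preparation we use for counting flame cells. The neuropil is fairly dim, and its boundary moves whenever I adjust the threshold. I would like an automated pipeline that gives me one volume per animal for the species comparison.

Restain fresh cercariae without protease before building the pipeline. Flame cell preparations may include Proteinase K, so check yours. It weakens synapsin labeling, probably through epitope destruction, and your volumes could then reflect digestion more than species. No threshold recovers that, and flame cells can look excellent regardless. Give both species 2 hours in 4% formaldehyde, rinse, then use 1% SDS in PBS for 20 minutes before rinsing, blocking and staining. There is no measured correction factor for digested specimens. Begin segmenting once you see distinct neuropil enclosed by nuclei, with traceable cords.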